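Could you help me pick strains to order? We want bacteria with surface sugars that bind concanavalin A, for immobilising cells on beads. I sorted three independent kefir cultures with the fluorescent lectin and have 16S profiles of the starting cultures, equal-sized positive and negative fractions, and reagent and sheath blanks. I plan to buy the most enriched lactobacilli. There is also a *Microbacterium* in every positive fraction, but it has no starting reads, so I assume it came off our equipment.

Order the *Microbacterium* too, unless its levels are similar in your blanks or negative fractions. Even if it came off equipment, it may have been sorted because it binds, and choosing only by enrichment would miss that. Don't give it a score, as you have no starting abundance to divide by. Grow each species matching that variant and stain at your sorting concentration, alongside a titration and unstained cells. Require the signal to fall with methyl α-D-mannopyranoside. If it does, you have a specific binder, though you haven't shown that it lives in kefir.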